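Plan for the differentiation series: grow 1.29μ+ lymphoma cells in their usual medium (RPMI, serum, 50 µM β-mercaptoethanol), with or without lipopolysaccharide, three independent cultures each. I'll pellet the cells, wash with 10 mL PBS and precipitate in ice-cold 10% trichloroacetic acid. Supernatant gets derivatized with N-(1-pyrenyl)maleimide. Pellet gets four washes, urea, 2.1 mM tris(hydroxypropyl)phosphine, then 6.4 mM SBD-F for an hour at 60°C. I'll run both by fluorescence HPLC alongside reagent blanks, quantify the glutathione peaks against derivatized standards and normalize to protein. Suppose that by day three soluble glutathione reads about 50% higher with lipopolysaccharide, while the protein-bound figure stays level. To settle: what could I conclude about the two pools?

Starting from the medium, the first thing that could travel with your glutathione is β-mercaptoethanol, which reacts with both labels. Roughly 50 µL of leftover medium holds 2.5 nmol, and your 10 mL wash cuts that to around 10 pmol, against nanomoles of glutathione in a few million cells. It would need to approach half the glutathione signal, selectively in the treated cultures, to explain your rise. Its adducts are also different compounds that HPLC should resolve, and the pellet gets four more washes, so I would dismiss it.

At the acid step, thiol exchange is quenched and free glutathione goes into the supernatant, while glutathione disulfide-bonded to protein stays in the pellet. Because the soluble pool is much larger, trapped supernatant could inflate the bound figure. However, four washes at roughly twentyfold dilution each leave very little, and substantial carryover would tend to make the bound figure rise with the soluble one. The phosphine then releases the bound glutathione for SBD-F to label, and chromatography separates it from labeled protein.

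In the supernatant, once the pH is raised for derivatization, the maleimide captures only reduced glutathione. As written, soluble GSSG goes uncounted. For its reduction alone to produce a 50% rise, about a third of the starting glutathione would have to be oxidized, whereas healthy cells usually have a few percent or less in that form. It is therefore unlikely to explain the change.

You could conclude that by day three lipopolysaccharide raises soluble reduced glutathione by about 50% per unit protein, with no detectable change in protein-bound glutathione per unit protein. The bound-to-soluble ratio thus falls by about a third. Keep the denominator explicit, since differentiating cells gain protein and both pools could rise per cell. These measurements would not establish the GSH/GSSG redox potential or show that individual proteins keep the same glutathionylation.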